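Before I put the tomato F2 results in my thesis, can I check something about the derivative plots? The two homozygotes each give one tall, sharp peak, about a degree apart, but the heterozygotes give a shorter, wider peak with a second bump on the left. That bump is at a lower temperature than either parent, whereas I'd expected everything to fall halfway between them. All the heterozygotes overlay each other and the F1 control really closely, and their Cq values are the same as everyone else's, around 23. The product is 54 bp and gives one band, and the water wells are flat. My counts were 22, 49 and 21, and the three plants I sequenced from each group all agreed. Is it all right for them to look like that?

Yes, that is just how heterozygotes should look. When their PCR products reanneal, they form two perfectly matched duplexes and two mismatched heteroduplexes. The mismatched ones are less stable than either parental product, so they give the bump on the left. The matched ones merge into the wider main peak, which is shorter because the signal is shared out.

Your F1 overlay, clean controls and sequencing all support the calls, and 22:49:21 fits 1:2:1 very well (chi-square 0.41, two degrees of freedom, P = 0.81).

Go ahead and write it up. For the legend, you could use: "Heterozygotes show a broader main peak and an additional lower-temperature peak attributable to heteroduplex melting."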